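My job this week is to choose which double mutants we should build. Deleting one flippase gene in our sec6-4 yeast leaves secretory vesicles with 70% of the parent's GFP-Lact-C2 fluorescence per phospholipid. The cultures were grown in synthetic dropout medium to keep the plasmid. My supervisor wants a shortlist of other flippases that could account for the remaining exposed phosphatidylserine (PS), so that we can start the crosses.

The usual reading would be that 70% of the fluorescence means 70% of the exposed PS, but that assumes PS-free vesicles are dark. In synthetic medium they may give around two-thirds of the parent signal. If ours do, the remainder is (0.70 − 0.67) / (1 − 0.67), or about a tenth, and a second flippase would have little to explain.

That background figure is poorly established, so I need to measure ours before choosing crosses. I will grow the parent, the mutant and a sec6-4 cho1Δ strain, which makes no PS, with the same probe in the same dropout medium plus 1 mM ethanolamine. A value from rich medium would not do, because the background depends on the medium.

For each independent preparation, I will calculate (mutant − cho1Δ) / (parent − cho1Δ) from fluorescence per phospholipid, then assess the uncertainty.

If the mutant sits clearly above cho1Δ, the shortlist is worth making. If they match, this assay could not reveal a further loss in double mutants. If the controls overlap, I cannot decide from these data.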